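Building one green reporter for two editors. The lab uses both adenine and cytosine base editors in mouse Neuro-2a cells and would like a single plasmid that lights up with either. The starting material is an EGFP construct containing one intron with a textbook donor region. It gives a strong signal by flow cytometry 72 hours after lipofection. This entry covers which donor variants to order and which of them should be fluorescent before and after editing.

Most people begin by changing one of the first two intron bases and assuming that the cells will go dark, since such mutations wreck natural genes. In this kind of plasmid, expect a substantial green population instead, perhaps approaching that of the parent. Good flanks probably keep U1 bound, while high copy number supplies enough spliced message to cross the gate. Build the sensor to move from two hits to one.

1. Inspect the last exon base, the two donor bases, and intron positions three through six. The outcome depends on their combination. One donor change alone stays on, whereas two donor changes, or one plus a changed flank, turn it off. Changing both flanks can silence even a normal donor.

2. Leave the flanks intact and replace both donor bases, putting A at position one and C at position two. The adenine editor can repair the first, and the cytosine editor can repair the second. Neither product is canonical, but each has only one hit and should glow. Both positions must fall within the relevant editing windows.

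3. Order this construct, both predicted products, and a few alternative off and on pairs. Test them in Neuro-2a without editor, alongside the parent and with a transfection marker. Retain only sets with background-level off states and strong on states. This matters because the rules derive from a single intron in two cell lines.

4. Add guide with nickase or nuclease alone and confirm darkness, so that signal can be attributed to base editing.

5. For each editor, divide its percent positive by that of its own cloned product under identical gating, since the two products may perform differently. Include intensity, because percentages can plateau.

6. Sequence edited reporters, and rebuild and test any bystander products, because nearby exon edits can abolish fluorescence. Examine RNA before making claims about splicing efficiency or junction choice.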